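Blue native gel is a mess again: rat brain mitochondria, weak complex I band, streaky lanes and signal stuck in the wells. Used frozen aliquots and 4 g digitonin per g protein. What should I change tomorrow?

I'd clear the extract harder and load less, because streaks with signal in the wells usually mean lipid and unsolubilised material are reaching the gel. Crude brain mitochondria carry plenty of myelin and synaptosomes, which also soak up digitonin. Aliquots frozen once are normally fine.

1. Wash the mitochondria first. Thaw on ice, pellet at 10,000 g for ten minutes, and remove all the storage buffer, since potassium and divalent cations can precipitate Coomassie and proteins.
2. Compare 4, 6 and 8 g/g digitonin, using 50 µg protein in 20 µl for each. Use commercial native sample buffer or 50 mM NaCl, 50 mM imidazole, 2 mM aminohexanoic acid and 1 mM EDTA at pH 7. Leave on ice for 20 minutes without vortexing. If the digitonin stock is cloudy, heat it to 95°C and cool it first.
3. Include one sample with DDM at 2.5 g/g. Digitonin leaves most complex I in supercomplexes, so a weak free band near 1 MDa can be normal, whereas DDM should collect it into one band.
4. Spin at 20,000 g for 30 minutes at 4°C, or 100,000 g for 15 minutes if you can. Leave a few microlitres behind and avoid any floating lipid.
5. Add glycerol to 5% if your buffer lacks it, and G-250 at a quarter of the detergent mass. Load 20 to 25 µg on a 3% to 12% gel. Run cold, starting at 100 V, and change to light blue cathode buffer a third of the way down.

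If extra digitonin cleans up the lanes, keep the lowest ratio that works. If only DDM works, replace the digitonin, or simply use DDM if you don't need supercomplexes. If everything streaks, purify the next prep on Percoll before freezing. A clean DDM lane with weak complex I points to damaged aliquots or poor transfer, and strong NADH/NBT activity staining in a duplicate lane would implicate the transfer.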